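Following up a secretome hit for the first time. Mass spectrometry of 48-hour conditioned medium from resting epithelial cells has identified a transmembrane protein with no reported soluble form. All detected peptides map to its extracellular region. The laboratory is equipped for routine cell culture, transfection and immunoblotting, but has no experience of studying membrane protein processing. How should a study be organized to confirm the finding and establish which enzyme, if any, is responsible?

First confirm that the protein is released as a cleaved, soluble ectodomain, then narrow down the protease class with inhibitors and identify the enzyme by genetics. The peptide coverage suggests shedding, with ADAM10 and ADAM17 the leading candidates.

Blot lysate beside serum-free conditioned medium, concentrated about twentyfold, using antibodies to the ectodomain and cytoplasmic tail. If antibodies are lacking, express a construct with HA after the signal peptide and V5 on the tail, assuming a type I protein. Shedding should give a smaller, tail-free species that stays soluble after 100,000 g for an hour, whereas full-length protein that pellets suggests vesicles. Check transcript databases for secreted splice forms too. A membrane stub in lysates supports cleavage, and is often easier to see after overnight treatment with 5 µM DAPT to block gamma-secretase.

Next, use the shortest collection that gives a clear band and compare vehicle with marimastat (10 µM) and the ADAM10-preferring inhibitor GI254023X (1 to 3 µM). Increased release after an hour with 100 nM PMA suggests ADAM17. If marimastat fails, try serine protease, BACE and furin inhibitors. If your collection takes days, keep ADAM17 on the knockdown list regardless, since broad inhibitors may miss its contribution to slow, unstimulated release. Run three independent experiments, checking viability and normalizing to cellular expression.

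Finally, deplete the candidate with two independent siRNAs or CRISPR, and rescue with active versus catalytically inactive enzyme. Confirm the result on endogenous protein in the original cells, since overexpression can change which protease cuts.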